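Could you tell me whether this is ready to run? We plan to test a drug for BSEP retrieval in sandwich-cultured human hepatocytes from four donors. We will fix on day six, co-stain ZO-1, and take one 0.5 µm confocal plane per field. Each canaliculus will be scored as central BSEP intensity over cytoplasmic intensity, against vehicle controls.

One part needs a pilot: your numerator comes from a space that membrane only partly fills. A thin plane through such a space can be dim simply because it passes through a gap.

In rat liver, center ratios discriminate less well than junction ratios, probably because the plane catches microvilli in some canaliculi and lumen in others. Your cultures have both, so I suspect that an active drug could look inactive, though this needs checking in culture.

Try measuring at the junctions, with the center excluded. Choose profiles with two resolved ZO-1 peaks whose heights agree within 15%. Sum BSEP in a 0.5 µm window on each peak, and divide by the signal in the next 0.5 µm outward plus a deeper 1 µm window on both sides. Fit the spacing limits to your canaliculi. Before testing the drug, confirm that vehicle wells agree and that a known retrieval stimulus lowers this ratio.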